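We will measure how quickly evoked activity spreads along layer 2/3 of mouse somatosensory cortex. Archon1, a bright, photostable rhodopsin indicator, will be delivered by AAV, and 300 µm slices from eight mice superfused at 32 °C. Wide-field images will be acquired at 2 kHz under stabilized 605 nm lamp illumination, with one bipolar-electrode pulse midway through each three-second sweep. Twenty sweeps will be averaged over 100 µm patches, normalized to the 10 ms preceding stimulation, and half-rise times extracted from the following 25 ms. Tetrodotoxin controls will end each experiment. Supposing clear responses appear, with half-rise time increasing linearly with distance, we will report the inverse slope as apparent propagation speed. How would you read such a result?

Illumination is the first possible source of a false signal, because Archon1 derives from a light-driven proton pump. It was engineered to carry negligible photocurrent, however, so 605 nm light is unlikely to alter excitability appreciably. Rhodopsin fluorescence can settle after light onset, but the stimulus arrives about 1.5 seconds into the sweep. With a stabilized lamp and a photostable indicator, drift across the 35 ms analysis window should be small. Lamp heating should also be modest in a superfused slice. Dim fluorescence could prevent detection, but clear responses are the premise here.

The electrode could produce an artifact or directly polarize nearby membranes. Those effects would be essentially simultaneous across the field, and would persist in tetrodotoxin, so they are unlikely to explain an orderly delay. Activity-dependent scattering and metabolic autofluorescence would largely disappear in tetrodotoxin, but develop mostly over hundreds of milliseconds or longer. Slices also lack the blood flow that complicates imaging in living animals.

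Timing appears adequate. At a rough speed of 0.1 m/s, activity crosses each patch in 1 ms, or two frames, and a fit across many patches resolves the slope better still. A uniform indicator lag shifts the intercept without changing the slope. Uneven viral expression mainly scales the amplitude, to which half-rise time is insensitive. Each patch does mix axons, dendrites and cell bodies, so the delays include synaptic transmission and integration, and distant responses may rise more slowly. That would undermine a claim about axonal conduction velocity, but the proposed term already allows for it.

I would go ahead as planned and read a linear, tetrodotoxin-sensitive progression as the apparent speed at which population depolarization spreads through layer 2/3 under these conditions. I am fairly confident that the risk of an optical or stimulus artifact producing that pattern is low.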